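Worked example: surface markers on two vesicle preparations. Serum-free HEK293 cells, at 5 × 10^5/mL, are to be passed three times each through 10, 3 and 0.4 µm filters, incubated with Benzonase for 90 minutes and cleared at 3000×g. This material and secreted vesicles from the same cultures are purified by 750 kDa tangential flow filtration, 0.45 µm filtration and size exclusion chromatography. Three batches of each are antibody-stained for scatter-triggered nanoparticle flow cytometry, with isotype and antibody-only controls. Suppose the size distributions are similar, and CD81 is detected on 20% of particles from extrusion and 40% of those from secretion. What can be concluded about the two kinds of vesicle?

I begin with what the instrument counts. Scatter registers any sufficiently large particle, while fluorescence reports enough accessible CD81 to cross a threshold. If there were no CD81-bearing particles, I would still see scatter events, but staining would fall to the isotype level. The isotype and antibody-only controls cover nonspecific binding and antibody aggregates, though they do not establish that the negative particles are vesicles.

Could debris from broken cells therefore be diluting the extruded sample? To turn a true 40% into 20%, about half its counted particles would have to be nonvesicular, even if the secreted sample were pure. Benzonase digests chromatin, centrifugation and filtration remove large material, and tangential flow filtration and chromatography remove soluble proteins and small complexes. Free ribosomes are generally too small to trigger. Vesicle-sized aggregates could survive, but extrusion involves no deliberately denaturing step, whereas torn membranes readily reseal into vesicles in great numbers. I expect some contamination, but half seems unlikely. Detergent sensitivity or a membrane stain would put a number on it.

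I also wonder whether extruded vesicles simply fall below the fluorescence threshold. Similar size distributions make smaller surface area a poor explanation. Lower CD81 density or inverted membranes could contribute, but those are real differences in surface display. They are also expected, because extrusion samples internal membranes poor in CD81, while secretion enriches for tetraspanins.

I would conclude that both routes yield similarly sized vesicles, and that detectable surface CD81 is about half as common in the extruded preparation. The likeliest explanation is a real difference in membrane origin and sorting. I would report the figures as percentages of detected particles, without taking them to mean that each extruded vesicle carries half as much CD81 or that the negative particles are not vesicles.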